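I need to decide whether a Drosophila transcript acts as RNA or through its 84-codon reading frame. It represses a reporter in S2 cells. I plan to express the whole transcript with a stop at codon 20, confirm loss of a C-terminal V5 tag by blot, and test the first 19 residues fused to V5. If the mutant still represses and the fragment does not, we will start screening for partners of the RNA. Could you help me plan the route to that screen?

Your case for an RNA mechanism depends on the mutant having no active translation product, and it can still make 19 residues. The pattern you describe also occurs with Puumala virus NSs expressed from a plasmid. A stop at codon 21 erases the tagged bands, the tagged fragment is inactive, and inhibition of an interferon reporter remains at least at wild-type level. Yet a stop at codon 2 leaves little inhibition, which suggests that the leftover peptide is responsible. Find out whether your transcript is another such case before paying for a screen.

1. Build a full-length transcript that makes no product. This is the essential addition. Use a stop at codon 2, or remove the first start codon and the nearby in-frame starts, changing nothing else.
2. Blot that construct for smaller V5 products. Removing only the first start can leave a shorter protein.
3. Keep the codon 20 mutant exactly as planned, with all downstream sequence present and nothing fused to its 19 residues.
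4. Assay both mutants, wild type and empty vector together, and repeat with independent transfections.
5. If you retain the V5 fragment, add the same fragment without V5. Do not let a negative fragment result outweigh the full-length constructs.

If the codon 20 mutant represses more than the construct that makes nothing, it is an active truncation, and its repression gives you no grounds for dismissing the protein. Pursue the translation product, and try the productless allele first when asking whether flies need it. If both mutants lose repression, that also points toward the protein. If both repress like wild type, the reading frame's product appears unnecessary in this assay, and an RNA mechanism deserves the effort.

Clone the extra allele now, and commit to the RNA screen only if it still represses.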